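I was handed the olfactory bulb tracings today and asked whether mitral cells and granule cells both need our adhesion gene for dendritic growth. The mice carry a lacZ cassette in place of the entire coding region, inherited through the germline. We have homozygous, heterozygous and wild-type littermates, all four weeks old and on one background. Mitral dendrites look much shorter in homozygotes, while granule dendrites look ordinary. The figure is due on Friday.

A lacZ line with one damaged cell type and one spared makes me ask whether any protein could still be made. That happens with gene traps, where the coding exons usually remain and splicing can bypass the cassette. A little product may then protect the less demanding cells, and I would want a germline deletion before calling the requirement selective.

Here the cassette replaces the whole coding region. No splicing event can restore sequence that is gone, and every cell in a homozygote inherits the loss. I already have a null, so I will run the ordinary littermate comparison.

1. I will match the tracing files to the genotyping records and have the labels hidden while I work.
2. I will apply the same exclusion rule for cut or incompletely filled dendrites to every animal.
3. I will measure total dendritic length and branch number, then average each cell type within each mouse, because the mouse is my independent unit.
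4. I will keep all three genotypes separate, since losing one copy could have its own effect.
5. I will estimate each difference from wild type with a confidence interval, accounting for litter.
6. I will test the interaction between genotype and cell type on log length, with mouse as a random effect. That asks directly whether the proportional reductions differ.
7. I will plot one point per animal for each cell type.

If the mitral reduction holds and the granule interval excludes a meaningful change, I will write that the gene is required for normal mitral dendrites and dispensable for granule dendrite length and branching at four weeks. A wide interval will be reported as inconclusive. I won't claim which cells supply the protein, because it is missing throughout the animal.

No new breeding is needed, and I can start measuring this afternoon.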